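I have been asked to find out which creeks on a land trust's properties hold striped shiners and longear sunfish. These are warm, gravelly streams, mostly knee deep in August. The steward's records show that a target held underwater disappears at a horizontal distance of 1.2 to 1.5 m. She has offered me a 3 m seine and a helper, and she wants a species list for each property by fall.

That haze tempts me toward the net, but I should snorkel. For open-water minnows and bass, snorkeling often gives two to three times the detections of a small seine, and it can stay ahead near 1 m visibility. Cloudier water lowers seine detection too, so netting would not spare me the penalty, while knee-deep water helps only the snorkeler. I will work upstream at about 2 m per minute, visiting each reach twice. Extending this to shiners and sunfish is an extrapolation, so at several reaches I will seine afterward and compare.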